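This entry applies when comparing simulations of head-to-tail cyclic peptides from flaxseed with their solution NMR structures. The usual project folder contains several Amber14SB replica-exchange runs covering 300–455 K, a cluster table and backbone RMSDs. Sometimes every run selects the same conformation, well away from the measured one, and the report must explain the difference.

These clusters arise from whichever basins the ring can reach. Coupled ψ flips may block every repeat alike, so agreement cannot convict the solvent model.

1. Plot the mismatched torsions over time, because equilibrium requires two-way crossings.
2. Raise only the top temperature. A shrinking cluster at 300 K implicates trapping.
3. Try simulated tempering and Amber96 ψ parameters separately, to distinguish sampler effects from torsional ones.
4. Cluster equal frame counts from different protocols, because native folds tend to recur while errors vary.
5. Blame the model only if the mismatch survives reversible crossings.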